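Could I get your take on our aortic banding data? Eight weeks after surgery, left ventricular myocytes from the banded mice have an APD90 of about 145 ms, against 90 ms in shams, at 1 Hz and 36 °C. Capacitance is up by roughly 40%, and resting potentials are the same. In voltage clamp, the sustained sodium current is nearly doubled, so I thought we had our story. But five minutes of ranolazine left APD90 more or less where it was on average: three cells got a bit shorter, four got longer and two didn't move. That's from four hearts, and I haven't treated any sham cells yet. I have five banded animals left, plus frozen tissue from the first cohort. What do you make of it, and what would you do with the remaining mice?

My best bet is that late sodium current is increased, but reduced potassium current density accounts for most of the prolongation. That is common after banding, and with 40% more membrane, unchanged channel numbers would alone lower density by nearly 30%.

However, ranolazine hasn't excluded a sodium contribution. At 30 µM it can lengthen mouse APD90 even while inhibiting late current, possibly by blocking potassium currents, so depending on your concentration, opposing effects could cancel. Block may also have been weak at five minutes and 1 Hz, and your mixed responses could simply be drift. Check that the doubled current is TTX-sensitive and expressed in pA/pF, since twice the raw current is only about 1.4 times the density.

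I'd use the next two mice for a cleaner test with a more selective blocker. Record a stable baseline, apply 1 µM GS-967 or 10 µM eleclazine until the response plateaus, then attempt washout, with shams and vehicle time controls interleaved. Confirm late current block in voltage clamp at 36 °C. TTX at 1 to 2 µM is a readily reversible alternative, though block is partial and you should watch the upstroke. Healthy cells can shorten too, so how much of the 55 ms gap closes with both groups treated is your estimate of the sodium contribution.

From those same isolations, record potassium currents with sodium and calcium currents blocked. Steps of about 4.5 seconds from −80 mV to between −40 and +50 mV let you fit the transient, slowly decaying and steady components. If sodium block closes most of the gap, use the last three mice to replicate that. If it does little and potassium density is down, prioritise those currents. If neither explains it, look at L-type calcium current and sodium-calcium exchange, starting with whether pipette BAPTA narrows the gap. Analyse with cells nested within hearts.

Meanwhile, run the frozen tissue for Kv4.2, Kv4.3, KChIP2, Kv1.5 and Kv2.1, and compare APD20 and APD50 in your existing traces. Early prolongation would favour potassium current loss, and neither check costs a mouse.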